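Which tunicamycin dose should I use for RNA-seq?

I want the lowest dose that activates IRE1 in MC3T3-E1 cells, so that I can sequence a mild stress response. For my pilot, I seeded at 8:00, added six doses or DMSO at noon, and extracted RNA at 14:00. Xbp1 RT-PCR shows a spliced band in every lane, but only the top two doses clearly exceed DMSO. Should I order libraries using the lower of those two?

Repeat the pilot with cells seeded at least 24 hours before dosing, and use that schedule for sequencing too. Passaging alone causes substantial Xbp1 splicing in MC3T3-E1 cells, peaking around six hours after plating, exactly when you harvested, and returning to baseline by 24 hours. That background could hide your lower doses, and subtracting DMSO may fail as splicing saturates. Skipping trypsin won't help, because the response tracks attachment and spreading. Keep the rested cultures subconfluent, harvest all wells together, and choose the lowest dose that reproducibly exceeds vehicle.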